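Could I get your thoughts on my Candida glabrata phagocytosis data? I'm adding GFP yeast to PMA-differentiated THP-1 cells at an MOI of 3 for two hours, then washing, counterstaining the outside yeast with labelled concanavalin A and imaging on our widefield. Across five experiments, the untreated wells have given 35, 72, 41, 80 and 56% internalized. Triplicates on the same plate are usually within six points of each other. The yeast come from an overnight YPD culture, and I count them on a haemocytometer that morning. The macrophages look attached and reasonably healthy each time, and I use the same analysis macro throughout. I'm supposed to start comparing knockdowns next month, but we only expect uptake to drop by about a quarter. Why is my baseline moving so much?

My best bet is variation in THP-1 differentiation, since tight triplicates point to something shared by each day's plate. Use a narrow passage range, keep cultures below a million cells/mL, and standardize PMA using single-use aliquots, for example 25 ng/mL for 48 hours followed by 24 hours' rest.

Next come yeast state and effective MOI. Fix the overnight culture's duration, count attached macrophages in a spare well, and spin the yeast on briefly. Keep washes identical, since removing outside yeast inflates percent internalized, and also report internal yeast per macrophage.

To separate the causes, test two independently differentiated batches against two yeast cultures on one day.

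Your knockdown comparison is still feasible. Put a non-targeting control on every plate and analyse paired results, starting with five or six independent differentiations.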